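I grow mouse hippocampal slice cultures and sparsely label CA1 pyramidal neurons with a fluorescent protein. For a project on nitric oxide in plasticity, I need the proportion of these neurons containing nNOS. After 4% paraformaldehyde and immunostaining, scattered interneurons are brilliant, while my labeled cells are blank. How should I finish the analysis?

Before scoring those cells as negative, fix sister cultures briefly in 1% paraformaldehyde. Pyramidal nNOS can disappear after 4%, probably because its epitopes become masked, while strongly expressing interneurons still shine. Merely shortening the 4% step may not help. Timing is unvalidated for cultures, so use the briefest exposure that keeps cells and fluorescence intact, and process 4% cultures in parallel. Confirm signal within each cell in thin optical sections. Report stained labeled somata over all labeled somata, noting separately any cells with only dendritic signal.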